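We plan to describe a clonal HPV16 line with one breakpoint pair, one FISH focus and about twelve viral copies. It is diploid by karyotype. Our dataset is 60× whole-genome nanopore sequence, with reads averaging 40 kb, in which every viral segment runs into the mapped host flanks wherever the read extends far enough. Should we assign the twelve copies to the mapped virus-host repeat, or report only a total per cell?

Ploidy is the usual worry when converting depth to copies, but your karyotype settles it.

You would be crediting a whole-cell count to the one structure you have mapped. That fails when some copies adjoin only each other, adding to the count while leaving little evidence of their position. With HPV, a virus-only tandem array has just two host junctions however long it is, which is probably why it can go unnoticed in shallow sequencing and inflate the mapped array's count.

For that to happen, however, there must be viral genomes joined to other viral genomes. Your reads are about five viral genomes long and cover the DNA deeply, so they would show such joins directly. Instead, every segment runs into the known flanks. Assign the twelve copies to the virus-host repeat, and cite those reads as your evidence.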